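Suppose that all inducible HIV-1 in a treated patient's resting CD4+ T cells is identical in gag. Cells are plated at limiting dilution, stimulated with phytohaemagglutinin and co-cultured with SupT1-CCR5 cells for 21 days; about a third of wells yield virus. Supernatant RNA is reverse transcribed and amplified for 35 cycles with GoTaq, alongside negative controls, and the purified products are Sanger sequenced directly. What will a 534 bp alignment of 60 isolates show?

If I follow one provirus, it starts out silent in a resting cell, and plating does nothing to its sequence. Over the first day or two, phytohaemagglutinin activates the cell, and virions begin to infect the SupT1-CCR5 cells. Each subsequent round takes roughly two days, so the virus I harvest may be up to ten rounds removed from the patient. Is it still the same in gag?

At roughly 3 × 10⁻⁵ errors per base per round, a 534 bp stretch has about a 1.6% chance of changing in each round. By day 21, perhaps 10 to 15% of genomes carry a change, but these are scattered over many positions. Direct Sanger sequencing reads the majority base and barely sees variants below about 20%. A mutation must therefore arise while only one or a few cells carry the infection, or gain a strong advantage. Even if every well passed through one single-genome bottleneck, I would expect only about one substitution across the 32,040 aligned bases. The virus meets no sustained cytotoxic T-cell pressure here, and SupT1 cells express little APOBEC3G, so widespread gag changes are unlikely.

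After harvest, the RNA meets reverse transcriptase and then a polymerase without proofreading. Many product molecules will acquire errors over 35 cycles, but a positive well supplies thousands of templates or more, so no single error becomes a visible peak. That would matter if I cloned the products or started from a few copies. With a third of wells positive, about a fifth of those began with more than one provirus, but identical founders cannot produce mixed traces.

I expect 60 identical or virtually identical sequences, with pairwise distances of essentially zero. An isolate or two might show a single substitution or mixed peak from an early culture mutation, but the alignment will faithfully reflect the uniform gag of the inducible reservoir.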